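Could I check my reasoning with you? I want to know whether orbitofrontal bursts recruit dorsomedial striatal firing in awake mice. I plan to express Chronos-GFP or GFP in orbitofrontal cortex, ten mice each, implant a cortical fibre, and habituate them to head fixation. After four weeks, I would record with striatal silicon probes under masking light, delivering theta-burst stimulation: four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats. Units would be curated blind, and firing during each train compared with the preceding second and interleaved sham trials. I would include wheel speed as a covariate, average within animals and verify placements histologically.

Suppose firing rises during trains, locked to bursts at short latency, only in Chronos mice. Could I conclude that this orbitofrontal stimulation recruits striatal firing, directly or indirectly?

Drawing out the pulse train helps here. Four pulses at 50 Hz fall at 0, 20, 40 and 60 milliseconds, and the next burst starts at 100. The bursts therefore fit, although the pattern amounts to a one-second, 50 Hz train with every fifth pulse missing. That would matter if we claimed something special about theta patterning, but we are asking only whether this stimulation recruits firing. Chronos is fast enough for that rate, and the first burst gives us a latency uncontaminated by earlier pulses.

Could light alone produce the result? It can generate electrical artefacts on silicon probes, warm tissue or act as a visual cue. However, the fibre is in cortex, masking light is present, and GFP mice receive the same illumination. None of these effects readily explains a response confined to Chronos mice.

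Synchronous activity is specific to those mice, so we should consider whether evoked field potentials or cortical axons could masquerade as striatal spikes. Field potentials are largely removed by filtering, while thin corticostriatal axons usually give small, brief signals. They are unlikely to account for increased firing among curated units across animals.

Movement is another candidate, since stimulation could make the mice run, and running changes striatal firing. Wheel speed covers only part of their behaviour, but short-latency locking to bursts is difficult to explain through movement feedback. The preceding second and interleaved sham trials also address drift and anticipation.

Finally, we cannot identify the route. Orbitofrontal cortex projects to striatum, but it could also act through other cortical areas or thalamus, and short latency does not prove a single synapse. The words “directly or indirectly” already allow for those possibilities, while histology checks that we stimulated and recorded where intended.

I am confident that the stated result would support your conclusion, with little risk of an artefact explaining the whole pattern. We should go ahead as planned and, given that outcome, report that this orbitofrontal stimulation recruits dorsomedial striatal firing.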